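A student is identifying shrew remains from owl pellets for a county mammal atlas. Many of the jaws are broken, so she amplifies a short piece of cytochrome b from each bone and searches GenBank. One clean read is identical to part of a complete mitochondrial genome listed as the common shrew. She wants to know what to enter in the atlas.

Database names are supplied by submitters, and even complete mitogenomes can carry wrong ones.

**What does her match establish?** It shows shared sequence but leaves the name untested.

**Would another hit expose an error?** Not necessarily, because the true species may lack a correctly labelled sequence. She should check that every local shrew is represented for this fragment.

**When can she trust the record?** She should build a tree from exactly that fragment and see the record cluster with independently identified common shrews, apart from the alternatives. Otherwise, her entry stays provisional.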